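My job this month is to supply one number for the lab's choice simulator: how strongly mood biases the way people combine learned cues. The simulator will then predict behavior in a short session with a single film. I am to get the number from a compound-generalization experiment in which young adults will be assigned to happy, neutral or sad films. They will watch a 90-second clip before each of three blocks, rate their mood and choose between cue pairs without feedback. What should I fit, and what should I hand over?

The simulator needs the effect just after a first clip, and one constant fitted to all three blocks won't give me that. In this task, clips keep shifting adults' mood ratings while their effect on choices shrinks from block to block. I should expect pooling to lose roughly a third to a half of the initial effect, and every simulated session would inherit that shortfall. Steady ratings would give me no warning.

Could I simply scale up the pooled value? The decline is better established than its rate, so I will estimate the starting value directly.

First, I'll code group as 1 for happy, 0 for neutral and −1 for sad, and number the blocks 0, 1 and 2. Starting at zero matters because it makes the group coefficient refer to the first block.

Second, I'll fit a mixed-effects logistic regression to the individual choices, with group, block and their interaction, and random effects for participants. The group coefficient gives the initial effect and the interaction gives its change per block. I'll plot the group differences in choices for each block beside these estimates.

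Third, I'll build the same idea into the computational model by replacing the constant mood effect m with m × λ^block. The effect is then m in the first block, mλ in the second and mλ² in the third. A λ below 1 means that it fades.

Fourth, I'll compare this fit with the constant-effect version, accounting for the extra parameter per participant. Allowing decay improves the fit in this kind of task, so I expect the decay version to win. I don't need to know the cause of the fading to describe it this way.

I will hand over m from the decay model, with its uncertainty, as the input for the single-film session, and include λ for simulations of the second and third blocks.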